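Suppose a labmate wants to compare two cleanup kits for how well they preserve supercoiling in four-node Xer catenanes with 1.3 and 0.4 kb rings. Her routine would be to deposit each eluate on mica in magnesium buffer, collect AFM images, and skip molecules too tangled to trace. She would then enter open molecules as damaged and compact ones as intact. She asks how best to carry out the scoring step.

The scoring rule needs changing first. These catenanes can lie more open when negatively supercoiled and cluster when nicked, so she could end up favouring the harsher kit. The kits themselves might also influence shape.

She should build two references from a single supercoiled preparation, one nicked and one mock-treated. Both should go through the same kit, be confirmed on a gel, and be deposited and scanned exactly as her samples will be.

Someone else should then code the files. For about 100 molecules per reference, drawn from three depositions, she can count crossing regions and their branches and record each shape as open, taut, clustered, bow-tie or unclassified. Tangled molecules belong in the tally, because skipping them hides the clustering she needs to measure. The words "damaged" and "intact" should stay off this sheet.

Her original reading stands only if decoding shows the supercoiled reference to be clearly more compact. If it does not, she should run both eluates beside the references and pick the kit that leaves the greater share in the supercoiled band.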